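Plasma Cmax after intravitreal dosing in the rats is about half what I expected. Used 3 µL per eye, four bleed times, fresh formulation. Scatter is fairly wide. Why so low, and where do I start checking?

The likeliest causes are dose lost to reflux and four bleeds missing the peak. The wide scatter favours reflux, since 3 µL is a sizeable volume for a rat eye.

Start by comparing individual profiles with the injection notes. Low concentrations throughout suggest underdosing, while a roughly expected AUC with higher late samples suggests slower absorption than you assumed. If the first or last sample is highest, you may have missed the peak.

The quickest direct check is to assay a few whole eyes immediately after dosing, alongside formulation passed through the syringe to catch adsorption or preparation errors. If only eye recovery is low, try 2 µL through a 33G or finer needle, held in place for 30 seconds. If recovery is good, stagger six to eight bleed times across animals, from the first hour to six vitreal half-lives. For some drugs, slow transit between vitreous and blood lowers and delays the peak, so if yours comes late, check whether a transit compartment fits better.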